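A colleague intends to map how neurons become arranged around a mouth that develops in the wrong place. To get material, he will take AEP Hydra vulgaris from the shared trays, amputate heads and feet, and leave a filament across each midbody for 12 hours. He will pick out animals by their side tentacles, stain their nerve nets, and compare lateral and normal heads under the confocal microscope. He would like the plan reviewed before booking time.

The imaging depends on a supply of lateral heads, and AEP will leave you with none to stain. Basel and 105 grow ectopic oral structures after this operation, whereas AEP does not. Confirming Wnt induction beforehand would give false reassurance, because it occurs in all three. If you later want a neuronal reporter line, try it next to Basel before building experiments around it. Staining needs no such line, so order Basel or 105, keep your operation unchanged, and select specimens by counting ectopic tentacles on the fourth day.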